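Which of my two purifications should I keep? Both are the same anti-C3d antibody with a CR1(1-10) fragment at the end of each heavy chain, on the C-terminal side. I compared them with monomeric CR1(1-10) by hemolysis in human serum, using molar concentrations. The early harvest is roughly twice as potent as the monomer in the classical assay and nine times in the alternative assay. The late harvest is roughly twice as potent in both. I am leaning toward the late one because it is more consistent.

Keep the early harvest and investigate the late one. Two CR1 units give about twice the potency in the classical pathway, but this format should give around 6 to 12 times in the alternative pathway. Alternative convertases assemble on clustered C3b, so once one unit binds, its partner can probably engage a neighbor. Classical convertases are built on C4b and appear to benefit less. That mechanism is inferred, and the range comes from one protein family.

Repeat the comparison with both harvests and the monomer on one plate per pathway, at the same serum dilution, capturing both plateaus. Calculate R = IC50(monomer) / IC50(fusion) using moles of intact protein. Until you have a history of verified lots, use working limits of 4-15 for the alternative pathway and 1-3 for the classical.

Your late harvest passes only the classical limit, which suggests lost bivalency. Look for clipping by reducing SDS-PAGE. Released CR1 fragments can still inhibit, so the classical result may look normal even after the alternative-pathway advantage has gone.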